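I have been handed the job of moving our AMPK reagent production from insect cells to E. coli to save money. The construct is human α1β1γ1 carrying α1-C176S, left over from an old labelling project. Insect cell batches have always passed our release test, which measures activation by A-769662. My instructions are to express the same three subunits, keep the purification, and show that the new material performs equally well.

I cannot assume this substitution stays harmless. Insect cells have upstream kinases that phosphorylate Thr172, permitting β1-Ser108 autophosphorylation. In bacteria, wild-type manages Ser108 anyway, but C176S apparently does not. Without that phosphate stabilising the drug pocket, good protein could fail release.

The evidence is slim, so I will blot both materials for both sites and check the bacterial enzyme for synergy between AMP and A-769662. Then I will treat both with CaMKK2 and MgATP until the two sites level off, and compare drug responses afterwards.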